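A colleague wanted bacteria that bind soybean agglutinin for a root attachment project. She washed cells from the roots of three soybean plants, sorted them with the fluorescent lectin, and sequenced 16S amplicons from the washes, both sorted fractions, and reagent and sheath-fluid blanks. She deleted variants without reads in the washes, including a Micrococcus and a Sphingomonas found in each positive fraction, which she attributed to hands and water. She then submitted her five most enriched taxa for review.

The two deleted variants came back in the positive fraction of every plant. A binder too rare to register in a root wash would behave this way once sorting concentrated it. So would an intact cell from hands or water that carries the right sugar. She could be correct about their source and still have discarded what she set out to find.

I recommend restoring them on a separate, unscored list, together with any other variants showing that pattern. Replacing their input zeros with a pseudocount would only produce a rank determined by the number chosen.

Reagent DNA also recurs across samples, so she should compare this list with her blanks. Variants at similar levels there, or in negative fractions of matched cell number, should be demoted. A familiar habitat is insufficient grounds.

The scored list can remain for taxa detected in all three washes and above 0.1% in at least two. For each plant, she should multiply the proportion of lectin-positive events by the taxon's share of the positive fraction, then divide by its share of the wash. She should rank the means and confirm that they do not follow starting abundance.

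The essential change is to culture from both lists. Cultures should match the sequence variant, and where several species match, each needs testing. She should run flow cytometry at the sorting concentration and over a titration, including unstained cells and an antibody-only control if she uses a detection antibody. GalNAc competes for this lectin and must reduce the signal. Staining that resists competition counts as nonspecific.

There is too little evidence to predict which list will yield more binders, and a negative culture may reflect the strain or medium. Any restored species that passes should be described as a binder detected only after sorting. Calling it a root resident requires independent evidence, such as targeted qPCR on the original washes.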